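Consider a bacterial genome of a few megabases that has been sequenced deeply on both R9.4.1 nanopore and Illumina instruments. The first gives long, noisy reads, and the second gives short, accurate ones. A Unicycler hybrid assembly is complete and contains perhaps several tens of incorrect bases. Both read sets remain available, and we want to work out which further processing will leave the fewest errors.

Divide the errors into H that short reads cannot fix, such as those inside long repeats, and E that they can. If a short-read polisher misses a fraction f of the second kind, it leaves H + fE. Further rounds cannot go below H, typically a few dozen.

Long reads span repeats. Suppose medaka repairs a fraction r of H while adding N fixable errors, mainly homopolymer indels. Subsequent short-read polishing leaves (1 − r)H + f(E + N).

Subtracting shows that medaka helps whenever rH > fN.

N can reach thousands, so the intermediate assembly looks far worse. Yet only fN survives. With a thorough final polisher, f approaches zero and the total can drop to a handful.

The procedure follows directly. Run one round of medaka with the appropriate basecaller model, then up to four of NextPolish with short reads, and evaluate only the end product. Sparse Illumina coverage or a weaker finisher raises f and can reverse the inequality.

This mechanism is plausible but unproven. Check the outcome by finishing with and without medaka and examining read support at discordant positions.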